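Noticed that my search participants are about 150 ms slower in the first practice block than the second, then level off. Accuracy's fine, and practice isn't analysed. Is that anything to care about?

No, that's an ordinary practice effect as people learn the keys and get used to the displays. With good accuracy and RTs levelling off before the analysed trials, your practice is doing its job, so carry on as you are.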